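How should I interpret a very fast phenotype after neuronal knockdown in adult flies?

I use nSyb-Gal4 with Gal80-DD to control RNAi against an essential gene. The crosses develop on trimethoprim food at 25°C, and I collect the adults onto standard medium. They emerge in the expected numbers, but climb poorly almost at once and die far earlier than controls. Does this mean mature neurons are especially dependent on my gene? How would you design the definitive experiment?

Results like these often arise when RNAi has been active during development. Trimethoprim stabilizes Gal80-DD, but at 25°C substantial Gal4 activity escapes it. Animals can complete eclosion with damaged neurons and then appear to degenerate remarkably fast.

The remedy is to use the drug and low temperature together. Cold probably weakens Gal4 output enough for Gal80 to contain it, and may help in embryos and pupae, which do not feed.

1. Mix solid trimethoprim into molten medium at 50°C by vortexing, to 1 mM (0.29 g/L). Refrigerate it covered at 4°C and use it within a week.
2. Start your knockdown and control-RNAi crosses on that medium at 18°C. Keep the offspring there throughout pupation, allowing around three weeks.
3. Collect freshly eclosed flies onto plain medium at 25°C.
4. Score climbing on day 1 and every week afterward, with a minimum of five cohorts of 10–15 males for each genotype. The first scores should equal those of controls. If they don't, suspect continuing leak.
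5. Pick a cellular defect caused by your RNAi. Quantify it in larvae reared at each temperature, with and without drug, then in day-1 and aged adults. This matters because an undetectable reporter does not guarantee harmless RNAi levels. Whole-head qPCR is also unreliable here, as other tissues mask neuronal changes.
6. Immunostain a reporter on days 1 and 7 to verify that expression switches on.

A normal start followed by decline supports an adult requirement. Still, call developmental knockdown "strongly reduced," since subtle abnormalities can remain. The evidence covers just one driver and hairpin, without direct measurement of knockdown, so pilot your own combination.

The shift can complicate circadian or thermal work, and the antibiotic can affect microbiome or immunity experiments. Other systems have drawbacks too: GeneSwitch can leak uninduced, and temperature-sensitive Gal80 needs adults near 29°C, which speeds aging.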